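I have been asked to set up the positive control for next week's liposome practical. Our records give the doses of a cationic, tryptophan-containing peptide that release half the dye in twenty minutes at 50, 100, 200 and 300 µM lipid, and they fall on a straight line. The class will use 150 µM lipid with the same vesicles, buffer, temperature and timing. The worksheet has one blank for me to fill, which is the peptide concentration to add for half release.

I should read the dose off the existing line at 150 µM lipid. I would hesitate if I had to say how much peptide was bound, because a partition coefficient drawn from leakage is only apparent and may sit well above one from tryptophan spectra. But the worksheet asks only for a dose giving the same leakage, which is exactly what this line describes. The new concentration lies inside the measured range, and the conditions match. I will enter slope × 150 µM + intercept, with no need for spectra.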